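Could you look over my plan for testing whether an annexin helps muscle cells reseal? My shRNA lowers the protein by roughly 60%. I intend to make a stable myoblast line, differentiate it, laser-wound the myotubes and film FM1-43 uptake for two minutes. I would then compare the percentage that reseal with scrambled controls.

Annexin-depleted myoblasts may not fuse, so add the shRNA about eight hours into differentiation. With incomplete knockdown, perhaps half your movies will give no clear verdict, which can hide failed repair. Use gridded dishes, photograph and number your targets, and find them again an hour after wounding. For each group, divide the number of wounded cells now missing by the total wounded, whatever their movies showed. Experience elsewhere is mixed, so check that unwounded neighbors stay put and that the remaining cells are alive by viability staining.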